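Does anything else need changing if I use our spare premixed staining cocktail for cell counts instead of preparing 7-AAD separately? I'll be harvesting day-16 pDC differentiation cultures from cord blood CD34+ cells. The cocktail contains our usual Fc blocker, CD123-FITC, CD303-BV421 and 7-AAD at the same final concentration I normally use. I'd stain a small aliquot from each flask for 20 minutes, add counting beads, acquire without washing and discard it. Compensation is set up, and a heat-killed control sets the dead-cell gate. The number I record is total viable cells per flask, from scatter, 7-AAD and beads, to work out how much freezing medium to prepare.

The recorded number depends on scatter, 7-AAD and beads, so the extra ingredients matter only if they disturb one of those measurements or reach the cells being frozen. The 7-AAD is at your usual final concentration, and 20 minutes is an ordinary staining time. Acquiring without a wash also avoids the cell losses that would distort the ratio of cells to beads.

The most plausible optical problem is FITC spilling into the 7-AAD detector, which could make live cells with bright CD123 staining look dead. However, compensation is already set up, and the heat-killed control shows where dead cells fall. BV421 should contribute little in that channel. Unbound antibody can raise the background in an unwashed sample, but mainly in the FITC and BV421 channels, which you aren't using to decide which cells count. The mixed composition of a day-16 culture doesn't matter either, because you are counting all viable cells regardless of marker expression.

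There is a biological concern with CD303, since antibody binding can suppress type I interferon production by pDCs. That would matter if the stained cells were going into a functional assay or back into culture. Here the aliquot is discarded, and the cells you freeze never meet the antibody. Appreciable killing or clumping during such a short stain with routine phenotyping antibodies and Fc blocker is unlikely, and a small counting difference would barely affect how much freezing medium you prepare.

Use the spare cocktail as you describe. Nothing else needs changing.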